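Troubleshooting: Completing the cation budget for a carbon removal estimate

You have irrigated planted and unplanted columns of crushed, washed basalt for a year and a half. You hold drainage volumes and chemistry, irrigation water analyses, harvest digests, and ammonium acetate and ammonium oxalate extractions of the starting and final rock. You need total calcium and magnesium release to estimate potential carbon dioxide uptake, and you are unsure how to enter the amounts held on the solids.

Freshly crushed basalt can yield more to these reagents than weathered basalt does, even after thorough washing. Fresh faces and clinging fines are the likely cause, although this is inferred. Final minus starting yield therefore equals new secondary material minus lost initial extractability. A negative entry would cancel real dissolution in your carbon estimate. Entering the final yield alone counts primary rock as weathered, and that pool can dwarf drainage and harvest combined.

1. For each element, calculate minimum release as cumulative drainage export − inputs + plant uptake. Carry this forward, keeping export and uptake itemized and leaving both extracts out.
2. Calculate each extractable pool as (extract molarity − blank molarity) × extract volume × column dry mass / subsample dry mass. List starting and final pools separately, labeling their difference a net change in extractability.
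3. Judge the effect of plants against replicate unplanted columns irrigated equally long.
4. Mark retention in secondary phases as unresolved unless grain surfaces and extract element ratios support it. No general correction factor exists.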